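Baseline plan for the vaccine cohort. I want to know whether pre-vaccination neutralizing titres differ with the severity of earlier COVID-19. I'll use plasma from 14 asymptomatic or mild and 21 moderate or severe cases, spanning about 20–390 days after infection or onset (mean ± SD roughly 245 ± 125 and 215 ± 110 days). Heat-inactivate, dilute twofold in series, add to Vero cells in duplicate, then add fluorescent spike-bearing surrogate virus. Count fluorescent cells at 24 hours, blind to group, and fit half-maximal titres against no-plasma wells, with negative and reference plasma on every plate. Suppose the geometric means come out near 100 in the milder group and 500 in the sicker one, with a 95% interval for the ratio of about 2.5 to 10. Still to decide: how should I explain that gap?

The first alternative I'd weigh is waning, since your milder group was sampled about 30 days later on average. To produce a fivefold gap over that interval, titres would have to halve about every 13 days. Months after infection, the half-life is more like a few months or longer. Even a rough 60-day half-life gives only a 1.4-fold difference, well below your lower confidence limit. Decay is faster early on, but the sampling times overlap broadly, and a few early samples are unlikely to move a geometric mean fivefold.

Sicker patients may also be older or more often male, or may have received antibody treatment. Demographic effects are usually modest beside this gap, and infused antibody would mostly have cleared at these intervals. It is still worth checking the treatment records of anyone sampled early.

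I would report that people with moderate or severe COVID-19 had about fivefold higher pre-vaccination neutralizing titres, with a plausible range of 2.5 to 10, and that sampling time is unlikely to explain much of it. Plot log titre against days since infection and give a time-adjusted ratio alongside the crude one, which I'd expect to remain around four to five. The likeliest biological explanation is that greater or more prolonged antigen exposure and inflammation drove a larger antibody response. Offer that as an interpretation, since you haven't measured antigen exposure, and these titres alone cannot separate more antibody from more potent antibody.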